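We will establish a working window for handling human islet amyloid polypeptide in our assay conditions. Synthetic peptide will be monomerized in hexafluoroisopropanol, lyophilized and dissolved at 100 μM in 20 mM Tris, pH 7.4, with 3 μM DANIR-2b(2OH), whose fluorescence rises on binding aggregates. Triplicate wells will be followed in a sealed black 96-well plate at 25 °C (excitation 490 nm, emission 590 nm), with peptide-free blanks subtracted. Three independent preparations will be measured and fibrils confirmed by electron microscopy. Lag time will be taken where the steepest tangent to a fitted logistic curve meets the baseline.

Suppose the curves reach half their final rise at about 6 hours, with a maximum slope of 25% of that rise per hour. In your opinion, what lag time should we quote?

The steepest tangent to a logistic curve passes through its midpoint, here 50% of the rise at 6 hours. With a slope of 25% per hour, it reaches the baseline 2 hours earlier. Equivalently, the logistic rate constant is 1 per hour, and the lag is the half-time minus 2 divided by that constant.

A dye that binds aggregates could alter their growth. However, there is only one dye molecule per 33 or so peptides, too little to sequester much monomer, so a large shift would require potent action on nuclei or fibril ends. Nothing here suggests that. More importantly, the aim is a working window under these assay conditions, which include the dye, so any effect is already part of the quantity wanted.

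Report the spread across the three independent preparations. The fitted signal has already reached about 12% of its rise at the tangent intercept, so handling that needs mostly unaggregated peptide should finish well before then. The lag time to quote is about 4 hours under the stated conditions.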